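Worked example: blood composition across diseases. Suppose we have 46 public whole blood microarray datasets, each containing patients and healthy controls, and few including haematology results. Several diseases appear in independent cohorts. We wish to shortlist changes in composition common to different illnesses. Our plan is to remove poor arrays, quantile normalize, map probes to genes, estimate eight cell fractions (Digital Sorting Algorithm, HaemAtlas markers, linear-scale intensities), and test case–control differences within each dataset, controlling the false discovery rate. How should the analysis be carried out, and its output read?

Let's put rough numbers on a microlitre of blood: 4,000 granulocytes, 2,000 lymphocytes and 500 monocytes. If granulocytes double, lymphocytes fall from about 31% to 19% without losing a cell. Our fractions sum to one, so one expansion can produce several apparent decreases. Cells also differ in RNA content, so we are estimating something closer to shares of RNA than counts. That limits our wording, but still allows a useful shortlist.

Could the algorithm or markers manufacture shared shifts? A fixed calibration error affects patients and controls alike, so it mainly distorts the size of a difference. Array saturation likewise tends to compress changes without reversing them. Disease regulation of markers matters more, because it could recur across cohorts. However, one of fifty equally bright markers doubling moves their average by only 2%, against the nearly 40% relative fall in our example. To compete, regulation must involve much of the set or a few very bright markers. That is plausible for individual calls, especially activated myeloid cells or scarce populations, but unlikely to explain large shifts across the board.

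We can therefore proceed as planned, estimating fractions on linear intensities with patients and controls together in each dataset. We test differences within datasets, control the false discovery rate over the 368 comparisons, and tabulate direction and effect size. We then look for agreement among cohorts of the same disease before counting recurrence across diseases, so that heavily studied illnesses don't get extra votes. For leading hits, we check that the markers move together and compare with the haematology available.

We read the output as a shortlist of relative composition changes, most trustworthy for abundant, distinct populations and weaker for closely related ones such as CD4 and CD8 T cells. Blood counts or cytometry can then establish which reflect changes in absolute numbers.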